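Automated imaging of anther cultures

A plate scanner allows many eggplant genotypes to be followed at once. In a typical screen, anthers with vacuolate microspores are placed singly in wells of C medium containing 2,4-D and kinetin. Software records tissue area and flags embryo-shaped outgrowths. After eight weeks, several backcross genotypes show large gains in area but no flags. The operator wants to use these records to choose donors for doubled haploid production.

Every well contains the same induction medium, so the screen ranks genotypes only on that recipe. Expanding tissue without embryos is probably callus, and the same donors may be embryogenic under other conditions. Adding wells or refining the image analysis cannot reveal a response that was never induced.

Make medium a factor in the layout. Assign each genotype three replicates of 15 anthers on C and another three on half-strength MS with vitamins (2.2 g/L), 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Treat both alike, with eight days at 35 °C in the dark and then 25 °C with a 16-hour photoperiod of diffuse light. Scan from the first week, because direct embryos can reach the cotyledonary stage in a month.

Store callus and embryos as separate variables, mask the cut filament, and verify globular objects by sectioning. Choose donors by normal embryos per anther on their better medium. The alternative has been tested in little germplasm, and it changes several ingredients together, so any gain belongs to the whole recipe.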